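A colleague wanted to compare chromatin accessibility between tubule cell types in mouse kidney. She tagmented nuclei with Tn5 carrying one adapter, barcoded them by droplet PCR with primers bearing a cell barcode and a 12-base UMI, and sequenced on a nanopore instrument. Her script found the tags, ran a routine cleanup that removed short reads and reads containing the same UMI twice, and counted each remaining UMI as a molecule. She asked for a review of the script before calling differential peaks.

The count matrix needs rebuilding first, because the repeated-UMI filter probably removes about half of the usable reads.

That filter would make sense if both ends were tagged independently, when a match would have probability 4^(−12). With one Tn5 adapter, however, a strand's ends are complementary. They probably pair briefly, letting an untagged 3′ end copy the strand's own barcode and UMI. Expect most dual-barcode reads, perhaps four in five, to match. The mechanism is inferred from read structure and the proportion rests on one platform, so she should measure hers as follows.

1. Return to the unfiltered reads, extract both tags and reverse-complement one. Reconcile the cell barcodes against each other, setting aside irreconcilable pairs as possible chimeras.
2. Plot the edit distance between each read's UMIs. Look for a tall peak at zero with an error shoulder, and a low hump around 7–8. If matches are scarce, check orientation and extraction first.
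3. Shuffle UMIs among reads within each cell, and put the cutoff between the peaks, where few shuffled pairs pass. Exact matching is too strict, since true copies agree with probability about (1−e)^(2L). For length L = 12 and per-base error e = 0.02, that is only 62%.
4. Retain matched, unmatched and single-barcode reads. Let UMIs correct each other only in matched reads, because unmatched ones come from separate primers.
5. Deduplicate on cell barcode and insertion coordinates. Repeated priming can give one fragment several UMIs, so she should count UMIs among duplicates before trusting them as molecule labels.
6. Confirm that matching far exceeds the shuffled background and that the hump resembles it. Matched reads should have varied UMIs and align once. An insert followed by its reverse complement is a separate, artifactual product.

She can then repeat cell calling, clustering and differential testing on the restored fragments.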